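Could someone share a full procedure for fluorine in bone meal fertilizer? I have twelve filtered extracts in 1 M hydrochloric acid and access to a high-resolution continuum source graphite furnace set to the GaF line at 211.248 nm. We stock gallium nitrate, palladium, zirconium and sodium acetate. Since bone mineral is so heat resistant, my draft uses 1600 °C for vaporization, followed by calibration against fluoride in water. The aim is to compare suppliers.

The biggest improvement is to bring vaporization down to about 1300 °C. With enough gallium and modifiers, that is sufficient to make GaF. By 1600 °C, otherwise harmless calcium can take away around 20% of your recovery, probably because it atomizes and binds fluorine as CaF. Meanwhile, phosphate absorbs more strongly across your line and pushes results upward. Water standards correct neither effect, and you cannot count on the two cancelling.

Use a zirconium-coated platform. Load palladium–zirconium modifier containing 5 µg palladium, plus 30 µg gallium, and heat to 1100 °C. Let it cool before adding 6 µL of diluted extract, another 30 µg gallium and 20 µg sodium acetate. Set pyrolysis to about 500 °C, because losses become substantial beyond 700 °C.

Next, step through vaporization temperatures from 1000 to 1600 °C with a standard and an extract. The signal should climb sharply until about 1200 °C and then fall gently. Settle just past the top. Test known fluoride with and without bone-meal levels of calcium and phosphate, as there is little evidence on how well these figures transfer to heavier loads or other instruments.

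Look for the gallium line near 211.20 nm, which shows you have an excess. Crowded background features point to phosphate. If you fit them out by least squares, make sure the reference phosphate is not contaminated with fluorine.

Bring extracts to roughly 0.1 mg/L fluoride, which will also relieve suppression by your acid. Run repeated blanks for carryover, remembering that gallium alone may contribute around 0.03 mg/L.

Use standard addition unless you have diluted many thousandfold. Add 0.1 mg/L at the same dilution, staying under about 0.4 mg/L overall. With integrated absorbances, c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Multiply back by your dilution. This leaves overlap uncorrected, so dilute more if phosphate features persist.

Finally, measure identically prepared extracts with a fluoride electrode. It should agree provided the extracted fluorine is fluoride.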